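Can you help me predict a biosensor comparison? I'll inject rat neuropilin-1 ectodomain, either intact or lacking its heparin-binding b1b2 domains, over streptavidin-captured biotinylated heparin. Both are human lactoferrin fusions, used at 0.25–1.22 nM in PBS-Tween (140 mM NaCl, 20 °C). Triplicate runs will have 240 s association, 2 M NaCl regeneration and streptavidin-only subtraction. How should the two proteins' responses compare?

Neuropilin-1 binds heparin mainly through b1b2, so deleting those domains should remove most of its contribution. However, both constructs also carry human lactoferrin, whose very basic N-terminus makes it a strong heparin binder in its own right. It typically needs roughly 0.5 M NaCl or more to elute from heparin, so your 140 mM will not suppress it. Streptavidin-only subtraction will not remove this signal either, because the reference has no heparin.

Could your low concentrations keep the tag silent? With a rough association rate constant of 10^5 to 10^6 per molar per second, 1 nM protein would fill at most about 2–20% of sites in 240 s. Even a dissociation constant of 10–100 nM would allow roughly 1–10% occupancy at equilibrium. To be negligible, lactoferrin would have to bind at least tenfold less than b1b2, yet monomeric neuropilin-1 is a fairly modest heparin binder, and the tag could easily match or exceed it. Delivery to a dense heparin surface may also limit both rates, making the curves still more alike.

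I would therefore expect both proteins to give concentration-dependent responses of broadly similar size, probably small and well short of saturation. The intact fusion may give somewhat more and dissociate more slowly, since it is heavier and has two binding regions, but the deletion will not be a flat negative. Its signal would not show that neuropilin-1 binds heparin outside b1b2. Run lactoferrin alone at matching concentrations, and make the real comparison with the tag removed or replaced by Fc, with an Fc-only control.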